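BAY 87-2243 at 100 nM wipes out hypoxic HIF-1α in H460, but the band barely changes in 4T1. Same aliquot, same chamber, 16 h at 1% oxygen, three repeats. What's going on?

My best bet is that 100 nM is far too little to block complex I in 4T1. BAY 87-2243 lowers HIF-1α by stopping respiration, which leaves more oxygen for the prolyl hydroxylases. H460 is human and 4T1 is mouse, and mouse cells can need tens of times more, possibly because the binding site differs. That isn't established for every mouse line, and drug efflux could contribute, so titrate in 4T1 itself.

Next, 4T1 may be inhibited but still too short of oxygen to degrade HIF-1α. At 1%, the effect depends on how much respiration was depleting oxygen around the cells, which varies with line, density and medium depth. Less likely, 4T1 maintains HIF-1α through weak hydroxylase activity or high synthesis, in which case you should also see a band in normoxia.

The quickest way to separate these is to measure oxygen consumption in both lines from 1 nM to at least 20 µM BAY, adding oligomycin, then FCCP, and finishing with rotenone and antimycin A to define complete inhibition. Use the lowest dose that brings the FCCP rate to that floor. Delivering 20 µM at 0.1% DMSO takes a 20 mM stock, so check solubility. Without a respirometer, go straight to a 4T1 blot with vehicle, 0.1, 1, 5 and 20 µM BAY, and 0.5 µM rotenone, plus normoxic and 1 mM DMOG controls. Pretreat for an hour and shorten hypoxia to 4 to 6 hours, since HIF-1α often declines by 16 hours.

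If rotenone removes the band and BAY doesn't, the problem is specific to the compound. If neither works, repeat at 2 to 3% oxygen with matched confluence and medium volume. A band that doesn't rise with either hypoxia or DMOG may be nonspecific, so check that the antibody recognises mouse HIF-1α. Lyse within seconds of opening the chamber, as the protein disappears within minutes in air.

A high dose isn't necessarily off target. To check, confirm that it doesn't slow Ndufs3 knockout cells grown with pyruvate and uridine.

If the band survives confirmed respiratory inhibition, you have a real difference between the lines, and Hif1a siRNA or CRISPR is the cleaner way to remove it from 4T1.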